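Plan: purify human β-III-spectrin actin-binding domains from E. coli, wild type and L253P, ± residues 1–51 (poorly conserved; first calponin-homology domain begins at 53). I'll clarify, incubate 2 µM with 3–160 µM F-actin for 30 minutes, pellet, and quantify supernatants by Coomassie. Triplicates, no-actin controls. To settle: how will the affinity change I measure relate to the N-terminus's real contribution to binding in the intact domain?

The affinity change should be a fair measure of what residues 1–51 contribute to binding in the intact domain. Compare truncated with intact protein separately for wild type and L253P. A higher Kd after truncation means that the segment promotes binding, and a lower Kd means that it restrains it.

The comparison would mislead if the deletion unfolded the remaining protein, since damage would then look like loss of a binding element. That would require the segment to be part of the folded core or essential for holding it together. Here the cut lies before the first calponin-homology domain and leaves both CH domains complete. These are independently folding modules, and a poorly conserved extension is unlikely to be needed for their structure. Clarification also removes aggregates before the assay, and the no-actin tubes will reveal protein that precipitates during it. Those steps do not prove native folding, but given the position of the cut, there is little reason to expect unfolding.

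For the analysis, calculate the fraction bound from supernatant depletion relative to the matching no-actin control. Fit each replicate with the quadratic binding equation, because 2 µM protein appreciably depletes free actin at the low end. The segment's contribution is then RT ln(Kd truncated/Kd intact), so a tenfold weakening corresponds to roughly 1.4 kcal/mol at room temperature. If a construct is already saturated at 3 µM actin, or barely binds at 160 µM, report its Kd and the resulting fold change as bounds.

This figure is the segment's net contribution, including direct actin contacts and any influence on opening of the CH domains. Similar fold changes in the two backgrounds would mean that the N-terminus and L253P act roughly independently, while different fold changes would mean that their effects are coupled.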